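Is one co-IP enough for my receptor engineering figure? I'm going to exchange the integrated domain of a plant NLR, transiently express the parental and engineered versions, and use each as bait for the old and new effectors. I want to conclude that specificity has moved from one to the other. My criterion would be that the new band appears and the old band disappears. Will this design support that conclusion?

No. You need an activation assay, and your criterion could reject a receptor that works. Co-IP detects direct or indirect association with any part of the bait. In *N. benthamiana*, Pikm-1 carrying the OsHIPP43 domain still precipitates its old effector, AVR-PikD, which neither activates it nor detectably binds the purified new domain. Pikm-1 with no integrated domain precipitates it too.

Your receptor may behave differently, so make a domain deletion in the first round of cloning. Test both effectors with the parent, chimera, deletion and an unrelated, identically tagged bait at matched inputs. Read the old effector's signal this way:

- Signal with the unrelated bait indicates background.
- Otherwise, similar signals with chimera and deletion mean that the rest of the receptor is sufficient.
- Stronger or exclusive signal with the chimera implicates either the new domain or a misfolded deletion.

Above all, score cell death with the helper, using a no-effector control to exclude autoactivity, and compare it with purified-domain binding. Make sure the old effector activates the parent. Conclude that specificity has moved when the chimera responds to the new effector only, even if both bands remain.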